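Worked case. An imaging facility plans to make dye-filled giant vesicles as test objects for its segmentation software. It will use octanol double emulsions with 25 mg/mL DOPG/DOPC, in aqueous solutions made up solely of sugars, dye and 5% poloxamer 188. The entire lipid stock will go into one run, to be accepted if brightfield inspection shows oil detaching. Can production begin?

This plan commits all its material on the strength of a sign that accompanies both success and failure. When a liquid layer retreats to leave a thin film, it ends up as a free drop even if the film tears. High concentrations of a surface-active additive can encourage tearing, perhaps because tension varies from place to place.

The retreating layer here is octanol, and the additive is poloxamer, which at 5% can rupture vesicles in solutions lacking glycerol. The facility could approve a tube of oil and spilled dye. Whether it will is unpredictable, because laboratories see everything from dependable success to almost complete destruction, with no known reason.

Production should wait for a small trial containing a fluorescent lipid, judged by the number of membranes that enclose dye. If few do and the background is bright, try reducing poloxamer to 0.1% w/v outside and 0.02% inside. If the oil then fails to detach, experience from a single setup supports confined flow near 1 mm/s, more anionic lipid, or a one-minute spin at 2,000 × g. Commit the remaining stock once a trial retains its dye.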